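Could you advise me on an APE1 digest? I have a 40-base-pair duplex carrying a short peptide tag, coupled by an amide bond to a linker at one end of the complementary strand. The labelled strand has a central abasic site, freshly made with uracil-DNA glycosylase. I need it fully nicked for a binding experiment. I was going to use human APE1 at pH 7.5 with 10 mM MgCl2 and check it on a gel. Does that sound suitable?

Your peptide sits at the end of the other strand, about twenty base pairs from the lesion, so the abasic sugar itself is unmodified. Your planned buffer is the right one.

Peptides cause trouble when they are joined directly to that sugar as a thiazolidine. APE1 then barely cuts in 10 mM magnesium, and one turns to 0.1 mM magnesium at pH 6.8, with a 3′ label to see whether the cut fragment retains the adduct. Your construct calls for none of that.

Run a small pilot at 30°C with a few nanomolar duplex and 0.1 to 1 nM APE1, taking samples over twenty minutes. Expect cleavage within roughly ten. Stop the samples with EDTA and formamide, avoid prolonged heating, and run them on 20% urea-PAGE beside an untreated sample. Calculate product as a fraction of total lane signal.

Choose the smallest amount of enzyme that completes the digest, and scale it with your DNA. Then remove APE1 without melting the duplex, so that it cannot compete in your binding experiment.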